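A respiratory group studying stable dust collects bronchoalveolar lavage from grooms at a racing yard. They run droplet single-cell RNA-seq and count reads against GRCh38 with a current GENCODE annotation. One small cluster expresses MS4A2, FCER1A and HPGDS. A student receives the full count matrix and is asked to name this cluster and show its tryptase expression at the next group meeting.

**1. When can looking up tryptase by its symbol give the wrong answer?**

It fails when an imperfect annotation files the gene under another name. In the horse EquCab3.0 annotation, tryptase appears to be labelled RET, so mast cells seem to lack their protease and express an unrelated kinase. That calls for inspecting the cluster's unexpected top markers and checking the proteins they encode.

**2. Does that concern apply to these samples?**

It does not. The cells come from people and were counted against a thoroughly curated human annotation, in which TPSAB1, TPSB2 and RET are correctly named. The symbols can be taken at face value, and no protein alignment or relabelling is needed.

**3. How should the student proceed?**

The student should run `FeaturePlot(obj, features = c("TPSAB1", "TPSB2"))` in Seurat, followed by `VlnPlot` with the same features. Strong expression in the cells carrying MS4A2, FCER1A and HPGDS supports calling them mast cells. The plots can then be presented under the ordinary gene names.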